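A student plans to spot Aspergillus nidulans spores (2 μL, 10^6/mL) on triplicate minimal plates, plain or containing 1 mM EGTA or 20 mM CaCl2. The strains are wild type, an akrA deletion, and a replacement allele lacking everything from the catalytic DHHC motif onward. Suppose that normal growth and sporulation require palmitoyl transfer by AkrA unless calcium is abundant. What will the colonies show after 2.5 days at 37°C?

The obvious expectation is that both mutants will grow and sporulate poorly unless calcium is added. The deletion has no AkrA, and the truncated allele lacks the DHHC motif whose cysteine carries the palmitoyl group during transfer, so neither strain can perform the required reaction.

The truncation could behave differently if its remaining N-terminal portion, including the ankyrin repeats, supplied enough function to support growth. However, the requirement here is for palmitoyl transfer itself. Even a stable fragment that still binds its partners cannot catalyse that reaction, and because the allele replaces the native gene, no intact copy remains to help. The trace calcium in ordinary minimal medium is also far below the 20 mM supplement and should not mask the defect.

The expected pattern therefore holds at 2.5 days. On plain minimal medium, the wild type will form a normal, spreading colony covered in coloured conidia, while both mutants will form similarly small colonies that look paler because they make few spores. With 1 mM EGTA, which lowers free calcium further, the mutants should be at least as impaired and probably more so, while the wild type is comparatively little affected. With 20 mM CaCl2, both mutants should recover to roughly wild-type diameter and sporulation. Across all three media, the truncation will resemble the deletion.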